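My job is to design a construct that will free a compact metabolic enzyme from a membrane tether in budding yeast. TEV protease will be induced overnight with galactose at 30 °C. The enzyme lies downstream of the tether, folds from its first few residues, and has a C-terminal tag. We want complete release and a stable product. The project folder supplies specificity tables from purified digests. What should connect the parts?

Everything I have about cutting rates describes a substrate presented differently from mine. A rule learned on one physical form tends to project that form's behaviour onto the next. Chemists overpredict pesticide destruction by coarse copper granules because their warning comes from fine powder, which probably reacts more through its larger surface.

The tables would let me begin the enzyme with its own methionine, right at the cut. I suspect I'd get far less release than they promise, and then blame the enzyme for any weak effect.

In mammalian cells, a site hard against a folded domain can remain mostly uncleaved overnight, probably for lack of access, and a P1′ methionine can almost shut it down. Glycine followed by a charged spacer gives almost complete cleavage there and preserves the fragment. I can't assume the same in yeast, but it's my best starting design. I'll keep glycine, add about ten spacer residues before the enzyme, and blot for the tag at several induction levels. Modest induction should remove the full-length band and leave a comparably strong product band.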